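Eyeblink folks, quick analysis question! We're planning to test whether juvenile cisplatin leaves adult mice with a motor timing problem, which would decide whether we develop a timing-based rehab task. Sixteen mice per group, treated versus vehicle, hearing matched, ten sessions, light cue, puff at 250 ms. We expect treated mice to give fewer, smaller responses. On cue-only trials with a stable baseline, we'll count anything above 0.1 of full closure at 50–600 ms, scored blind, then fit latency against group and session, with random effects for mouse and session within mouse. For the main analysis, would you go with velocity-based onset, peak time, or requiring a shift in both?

Cisplatin can damage hearing, but the groups are matched and the cue is light, which also avoids acoustic startle. The puff teaches the response, but it can irritate the eye and encourage unrelated blinks too. Cue-only trials remove the immediate reflex, and a stable baseline excludes an eye already closing. Neither excludes a spontaneous blink after the cue.

That matters because the scoring rule admits any sufficient closure between 50 and 600 ms. Unrelated events spread across that window average roughly 325 ms, later than a learned onset and probably later than a peak near 250 ms. If treated mice give fewer learned responses, unrelated events make up more of their scored trials, even at identical spontaneous rates. Supposing the share were 10% in controls and 40% after treatment, mean peak time would move from about 258 to 280 ms with no change in learned timing. Onset would move later too, so requiring both to shift offers little protection. Blind scoring and random effects cannot remove that bias. Mice blink infrequently, so it may be small, but it matters most where learned responses are scarce.

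The velocity criterion also responds to size, since a smaller movement with the same time course reaches a fixed velocity later. Peak time is unchanged by simple scaling and relates directly to when the puff is expected. It is the better measure, although weakly learned responses may still peak differently from well-established ones.

I would use peak time for the main analysis, with two precautions. First, run the identical detector on matched cue-free stretches, and use each mouse's event rate to model a background component in its latency distribution, estimating timing from the cue-locked excess. Second, compare groups at overlapping levels of background-corrected response rate and amplitude, so that slower learning is less able to pass for mistiming. A shift that survives both would support developing the timing task. If it disappears, or too few learned responses remain to estimate it, I would not build the task on these data.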